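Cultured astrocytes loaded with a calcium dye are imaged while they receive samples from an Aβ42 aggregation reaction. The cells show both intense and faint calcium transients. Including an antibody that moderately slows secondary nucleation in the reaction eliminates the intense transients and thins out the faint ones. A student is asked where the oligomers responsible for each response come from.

Calling the intense transients secondary products could reverse the true assignment.

**Why doubt that reading?** Moderate inhibition predicts partial loss. Complete loss suggests that the antibody neutralises oligomers, which could be primary. Adding it to preformed aggregates tests for neutralisation.

**What would establish their origin?** Count each response separately. Primary products rise before fibril mass, become scarce with 2% seeds, and persist under an unrelated secondary-nucleation inhibitor. Require agreement.

**Could the faint transients be secondary despite surviving?** Yes, provided they rise with fibrils, dominate seeded reactions and decline with the unrelated inhibitor.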